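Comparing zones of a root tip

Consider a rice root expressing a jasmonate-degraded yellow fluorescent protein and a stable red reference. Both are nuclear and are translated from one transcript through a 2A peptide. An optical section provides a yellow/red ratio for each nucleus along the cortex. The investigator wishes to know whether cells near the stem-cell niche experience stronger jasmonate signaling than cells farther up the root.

A low ratio indicates degradation only relative to what the same cells would show without it. The Arabidopsis inflorescence meristem illustrates the danger: there, pRPS5a-driven VENUS-2A-TagBFP lacking any degron dips at the center, so sensors of that design can overstate stem-cell signaling. Whether this rice construct behaves similarly must be measured.

Prepare a nondegradable line with the same promoter, fluorophores, linker and localization, confirm its expression, and image it identically. Align roots on the niche, divide each control's ratios by the median of its upper zone, and average across plants. Where this baseline is flat, read the sensor directly. Elsewhere, divide by the baseline, recognizing that this unvalidated correction assumes both lines are biased by the same factor.

To test the difference, calculate an uncorrected niche/upper-zone ratio per plant and divide the sensor mean by the control mean. Bootstrap plants from both lines, and infer stronger niche signaling only from a quotient clearly below one. Applied jasmonate should lower the sensor ratio while leaving the control unchanged.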